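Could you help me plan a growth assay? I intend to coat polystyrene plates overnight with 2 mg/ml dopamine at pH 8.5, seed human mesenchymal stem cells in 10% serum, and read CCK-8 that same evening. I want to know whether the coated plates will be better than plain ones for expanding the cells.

An evening reading would flatter the coating. Heavy polydopamine alone makes these cells attach more firmly but divide more slowly, so the signal runs above the uncoated control for about 12 hours and below it at 24–72 hours. Results differ between labs, so check yours. Seed coated and uncoated plates together, and compare blank-corrected CCK-8 signal and cell number, estimated from DNA content, at about 6, 24 and 72 hours. Since your aim is expansion, make a dilute or brief coating your default, or graft collagen onto the heavy one.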